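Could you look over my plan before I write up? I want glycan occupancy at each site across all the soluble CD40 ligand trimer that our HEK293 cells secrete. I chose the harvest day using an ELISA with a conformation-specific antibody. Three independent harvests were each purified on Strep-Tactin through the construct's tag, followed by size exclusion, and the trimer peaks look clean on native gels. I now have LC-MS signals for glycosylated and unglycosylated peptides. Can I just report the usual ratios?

Occupancy data describe whichever molecules the purification retained. When a conformation- or glycan-dependent antibody does the capturing, values can be inflated by around 20 percentage points or more, even far from its epitope. Your antibody only helped you choose a harvest day. The measured protein came through tag capture and size exclusion, which suits your question, so go ahead. At each site, divide the glycosylated signal by the sum of glycosylated and unglycosylated signals. Report the mean and spread across your three harvests, and state the purification route.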